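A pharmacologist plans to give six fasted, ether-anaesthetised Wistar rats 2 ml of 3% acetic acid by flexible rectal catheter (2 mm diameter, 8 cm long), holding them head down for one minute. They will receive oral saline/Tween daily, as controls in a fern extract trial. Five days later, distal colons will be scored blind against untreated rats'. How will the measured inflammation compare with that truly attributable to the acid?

Dilute acetic acid enters the colonic lining in its un-ionised form, acidifies the tissue and kills epithelium over the area it contacts. Loss of the barrier lets luminal contents reach the underlying tissue, producing oedema, haemorrhage, neutrophil infiltration and ulcers. A 2 ml dose of 3% acid is enough to cause substantial distal colitis. The injury peaks in the first few days, and although repair will have begun by day five, ulceration and wall thickening should still be evident.

The untreated rats receive no catheter or fluid, so the comparison strictly includes any injury from the procedure itself. To matter, that injury would have to be sizeable beside the acid damage and still be present five days later. A flexible 2 mm catheter is narrower than a rat's faecal pellet, and 8 cm is an ordinary insertion depth. The 2 ml of fluid causes only brief distension and can spread along the bowel or drain out. At most, careful insertion should leave a slight superficial abrasion, which colonic epithelium reseals within hours and repairs within a couple of days. Perforation would be an uncommon, recognisable accident, and would not add steadily to the scores of all six animals.

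Fasting, brief ether anaesthesia and a minute held head down do not produce lasting colonic ulcers, and neither does the usual oral saline/Tween vehicle. A saline-instilled sham group would therefore be expected to score at or near zero, just like untreated rats. Blind scoring also keeps the assessor's expectations from inflating the difference.

The measured inflammation will therefore closely match that truly attributable to the acid. The treated rats should show clear distal ulceration, thickening and inflammatory infiltration against essentially normal untreated colons, with a negligible contribution from handling and instillation, making them a sound colitis control for the fern extract trial.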